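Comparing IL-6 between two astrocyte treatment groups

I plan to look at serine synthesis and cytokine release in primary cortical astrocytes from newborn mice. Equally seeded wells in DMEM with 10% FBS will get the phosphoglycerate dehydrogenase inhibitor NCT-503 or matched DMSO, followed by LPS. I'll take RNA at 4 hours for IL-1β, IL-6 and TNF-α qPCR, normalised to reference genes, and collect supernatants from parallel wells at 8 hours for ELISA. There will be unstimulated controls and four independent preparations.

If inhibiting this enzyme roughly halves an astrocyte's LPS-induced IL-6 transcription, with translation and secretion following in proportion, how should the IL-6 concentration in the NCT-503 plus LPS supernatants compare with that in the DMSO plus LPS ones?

An ELISA reports output per well, so cells killed by NCT-503 would lower IL-6 in a way that reference-gene-normalised qPCR would not register. To distort a twofold effect appreciably, though, a sizeable fraction would have to die within the eight hours. That is unlikely at usual working doses: astrocytes are robust, DMEM supplies roughly 0.4 mM each of serine and glycine, and the interval is too short for growth differences to separate equally seeded wells.

Expect the NCT-503 plus LPS supernatants to contain roughly half the IL-6 concentration of the DMSO plus LPS ones. Both should sit well above the unstimulated controls, with the ratio more consistent across preparations than the absolute values.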